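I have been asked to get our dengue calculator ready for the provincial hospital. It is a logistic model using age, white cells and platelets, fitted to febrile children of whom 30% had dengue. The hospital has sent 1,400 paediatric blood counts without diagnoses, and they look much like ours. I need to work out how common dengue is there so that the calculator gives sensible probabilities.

I need confirmed diagnoses first. Expectation-maximisation is tempting, but it reads small site differences as prevalence changes and magnifies them, even when counts look alike. Averaging predictions may be less biased, yet it leans towards our 30%. Neither is dependable.

I will request laboratory confirmation for about 400 consecutive eligible children, whatever their scores, giving prevalence π within five percentage points at 95% confidence. Then I will add ln[π/(1 − π)] − ln(0.30/0.70) to each prediction's log-odds and check calibration on held-out confirmed patients, because improvement is not guaranteed.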